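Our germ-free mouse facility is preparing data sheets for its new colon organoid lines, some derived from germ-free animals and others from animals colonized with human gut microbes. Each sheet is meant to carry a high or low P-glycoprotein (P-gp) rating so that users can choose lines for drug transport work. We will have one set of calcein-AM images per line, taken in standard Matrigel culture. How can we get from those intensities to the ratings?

Follow the dye through an organoid. Some enters the cells, esterases convert a share of it into fluorescent calcein, and some leaves the imaged region. Thus:

Whole-organoid signal ∝ calcein produced − calcein lost from the whole organoid.

Production depends on loading and hydrolysis, as well as on how much dye P-gp removes before cleavage. Lines from mice with different microbial histories cannot be assumed to match in those first two steps.

Loss requires dye to cross the outline of the organoid. In the usual apical-in culture, P-gp moves dye from cells to a closed lumen, and both lie inside that outline.

One intensity therefore cannot be solved for pump activity. Indeed, colon organoids from colonized mice look brighter and would be rated low, whereas colon tissue from such mice has more P-gp. Whether that expression persists in culture is not established, so reversing the ratings is no solution.

If users need functional ratings, one assay to try and adapt is inhibitor-sensitive rhodamine 123 transport across monolayers from each line. Issue the present sheets with the observed brightness and the entry "Relative P-gp activity unknown."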